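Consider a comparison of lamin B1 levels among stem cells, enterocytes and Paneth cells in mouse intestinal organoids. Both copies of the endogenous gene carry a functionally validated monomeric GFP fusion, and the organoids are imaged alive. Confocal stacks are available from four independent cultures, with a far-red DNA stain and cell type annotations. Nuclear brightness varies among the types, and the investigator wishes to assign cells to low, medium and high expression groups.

The first question in such a comparison is how the protein gives rise to light. In immunostaining, an antibody must reach an epitope whose accessibility may vary among cell types, so even a specific stain needs its ranking confirmed with an independent antibody. Here the light comes from GFP fused to the endogenous protein in living cells. No antibody binding or fixation is involved, and ordinary intensity analysis is appropriate.

1. Confirm that laser power, detector gain and pixel size were constant and that the nuclei are not saturated. Correct for uneven illumination.

2. Select nuclei at comparable depths, since light is lost deeper in an organoid. Exclude dying cells and mitotic cells, in which the lamina breaks down.

3. Segment nuclei from the DNA channel, so that GFP brightness does not determine which cells are measured. Expand all masks by the same small margin to include the nuclear rim.

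4. Measure mean GFP intensity within each mask. Subtract the background measured in corresponding cells of untagged organoids imaged at the same settings.

5. Divide each value by the median for its culture, sampling the cell types in similar proportions each time. This puts the imaging sessions on a common scale.

6. Split each culture's values into thirds, and calculate the fraction of each cell type in each group. Retain the continuous measurements too, because the boundaries are conveniences.

7. Calculate differences between cell types within each culture, and report their means and confidence intervals with the four cultures as replicates.

The results can be reported as relative levels of tagged lamin B1. Mean intensity describes signal per unit of nuclear size, so use intensity summed over the nucleus if the question concerns total amount. The investigator can proceed with the stacks already collected, without adding antibody stains to confirm the order.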